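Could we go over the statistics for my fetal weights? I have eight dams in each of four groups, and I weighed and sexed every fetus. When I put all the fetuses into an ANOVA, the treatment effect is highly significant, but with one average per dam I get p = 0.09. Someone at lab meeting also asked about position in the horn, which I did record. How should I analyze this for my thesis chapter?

Use a linear mixed model on the individual fetal weights, with dam as a random effect. You treated the dams, so your n is eight per group. The ANOVA on all fetuses counts littermates as independent, which makes its p value far too small. Your analysis of dam averages is valid, and the mixed model may well give a similar answer.

Include treatment, sex, horn position and litter size as fixed effects. In R, with lmerTest loaded, that is lmer(weight ~ treatment + sex + position + litter_size + (1 | dam), data = d). Use Kenward-Roger degrees of freedom, and check that those for treatment come out near 28. If they're in the hundreds, dam is probably specified incorrectly. Give every dam a unique ID, and if your four groups form a two-by-two design, enter the two factors and their interaction.

Position is worth including because blood supply varies along the horn. Since horns hold different numbers of fetuses, code it as ovarian end, middle or cervical end. Test treatment by position or treatment by sex only if you have a biological reason, and label those tests exploratory if you hadn't planned them. Be careful with litter size: if treatment causes resorptions, adjusting for it can distort the treatment effect. In that case, leave it out of the main model and show the adjusted version as a sensitivity analysis.

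Fix the model and comparisons before running them, check the residual plots, and use Dunnett's adjustment for comparisons against one control, or Tukey's for all pairs. In the chapter, plot one point per dam, give the differences in grams with 95% confidence intervals, and report live litter size and resorptions alongside. Mention the analysis of dam averages too. If p stays near 0.09, describe the result as inconclusive and use the interval to show how large an effect remains plausible.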